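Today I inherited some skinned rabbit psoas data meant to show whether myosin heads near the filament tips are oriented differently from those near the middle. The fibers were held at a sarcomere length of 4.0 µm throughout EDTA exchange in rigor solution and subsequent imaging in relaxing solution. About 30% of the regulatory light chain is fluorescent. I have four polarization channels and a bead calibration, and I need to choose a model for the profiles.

Can I treat the head-bearing zones as evenly labeled? I would hesitate if part of the thick filament had been in overlap during rigor exchange. Incoming light chain then tends to favor the exposed central region, although labs report this inconsistently and it needs checking in each preparation.

These fibers were exchanged at 4.0 µm, though. Thin filaments about 1.1 µm long stop 2.0 − 1.1 = 0.9 µm from the M-line, and thick filaments reach only about 0.8 µm. There was no overlap, so it cannot have shielded one zone more than another. The ordinary uniform model is appropriate.

I'll set one label density, ρ, on both sides of the bare zone, allow for nonspecific binding, and take the point spread function (PSF) from the beads. The four channels give the orientation parameter P2. I'll fit its zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ stands for convolution. After my usual look at the intensity residuals, I'll compare tips with middle.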